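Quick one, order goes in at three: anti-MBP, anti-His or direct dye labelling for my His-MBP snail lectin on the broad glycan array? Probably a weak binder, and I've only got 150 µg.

Order anti-His, ideally a mouse monoclonal, plus a fluorescent anti-mouse IgG that suits your scanner. Precomplexing them with the lectin adds the avidity that a weak binder needs.

Mix lectin, primary and secondary at about 4:2:1 by mass for 15 to 30 minutes on ice. Start at 50 µg/mL lectin and go to 200 if it's faint. At 100 µL each, those runs use just 25 µg. Include about 2 mM calcium if it could be C-type, and run a His-MBP control, since MBP itself binds maltooligosaccharides. Order maltotriose too, as it blocks MBP better than maltose. Use 10 mM during binding and try 1 mM in washes, though it may also mask real glucose or alpha-glucan binding.

Anti-MBP is the better buy if your His tag is poorly accessible, for example if the protein bound nickel resin badly. I'd skip direct labelling, which loses material in cleanup, can damage the binding site and adds no avidity.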